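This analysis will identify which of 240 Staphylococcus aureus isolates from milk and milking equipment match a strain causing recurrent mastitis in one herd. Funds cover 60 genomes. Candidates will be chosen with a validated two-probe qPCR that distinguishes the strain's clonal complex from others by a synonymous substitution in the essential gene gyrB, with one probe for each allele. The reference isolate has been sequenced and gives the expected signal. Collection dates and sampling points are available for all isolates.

A lineage assay gives a signal when an isolate has inherited the sequence that its probe recognizes. If that sequence lies in a dispensable gene, some members of a clone can lose it and test negative while remaining close relatives of the reference. Negatives must then be assigned to other complexes before exclusion, and those left over must be sequenced.

This assay reads a position in gyrB, which the bacterium cannot lose and still grow. Reversion or replacement of that particular base is very unlikely within a recent herd clone, and a failed reaction is recognizable because neither probe responds. We will therefore use the ordinary screen and sequence its positives, with no assays for further complexes.

1. We will extract DNA from pure cultures and bring it within the assay's validated concentration range.

2. Every plate will include the reference, an isolate with the alternative allele and a no-template control. Plates with failed controls will be repeated.

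3. We will call alleles against the control clusters. Samples with weak or absent signals will be extracted again, and those showing both alleles will be restreaked and retested.

4. Isolates with the alternative allele will be excluded. Those with the target allele will become candidates.

5. If there are 60 candidates or fewer, all will be sequenced. Otherwise, we will spread the 60 across cows, equipment and dates, and list the others as unresolved.

6. After checking coverage and contamination, we will calculate core-genome allele distances to the reference, using a match threshold fixed beforehand for the typing scheme. Membership of the same complex will not by itself count as a match, because a complex contains many strains.

7. We will report matches by sampling point and date, together with their distances and the numbers of isolates screened, excluded, sequenced and unresolved.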